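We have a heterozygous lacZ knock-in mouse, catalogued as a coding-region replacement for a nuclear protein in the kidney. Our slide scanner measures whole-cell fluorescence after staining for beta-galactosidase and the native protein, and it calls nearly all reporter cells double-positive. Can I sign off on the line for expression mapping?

Signing off now could certify expression in the wrong cells, because beta-galactosidase may carry a leftover native fragment that your antibody binds. Compare confocal planes with wild-type kidney, looking for normally nuclear staining that now follows the reporter. Sequence and translate the genomic junction, check retained residues against the immunogen, and stain cells expressing any fusion. If it is recognized, discard the overlap and validate with in situ probes against native RNA absent from the reporter transcript. If the epitopes are absent and staining matches wild type, your counts stand.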